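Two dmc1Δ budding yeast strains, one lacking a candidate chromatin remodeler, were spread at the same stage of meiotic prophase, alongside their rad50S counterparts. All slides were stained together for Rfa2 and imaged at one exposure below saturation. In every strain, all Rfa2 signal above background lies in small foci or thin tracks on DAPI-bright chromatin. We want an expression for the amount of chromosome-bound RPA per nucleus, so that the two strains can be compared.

Begin with what contributes light. For an outline containing A pixels with background b per pixel, the summed intensity is

T = S + C + Ab,

where S comes from chromosomal foci and tracks, and C comes from RPA elsewhere.

C matters when spreads contain large clumps in DAPI-poor regions. Such clumps grow more frequent with reduced Red1 and can occur without resection, as in rad50S, so they would need separate scoring. Here, all the signal sits in foci and tracks on chromatin, in every strain. Thus C is effectively zero, and

S = T − Ab.

The ordinary whole-nucleus measurement is the right one, and a clump mask would remove nothing. Outline each nucleus, estimate b from nearby empty slide, and calculate S. Average within each culture, then compare strains across independent cultures.

Finally, S scales roughly with the number of RPA-coated tracts times their mean length. It answers the question about bound RPA. A further claim about length alone would require break measurements and a hotspot Southern blot.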